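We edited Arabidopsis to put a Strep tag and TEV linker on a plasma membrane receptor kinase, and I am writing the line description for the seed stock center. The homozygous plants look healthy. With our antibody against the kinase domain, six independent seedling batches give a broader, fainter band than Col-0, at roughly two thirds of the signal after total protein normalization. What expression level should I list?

For now, list reduced blot signal with abundance unresolved. A tag this small can still broaden a band and weaken its detection when the amount of protein is normal, and more batches would only repeat that bias. The evidence for this is narrow, and some tags do lower expression, but your TEV linker lets you check.

Make fresh extracts of both lines, leaving out SDS, boiling and cysteine-alkylating inhibitors, which disable TEV. Check your plant inhibitor cocktail too. Give half of each extract protease and the other half buffer. Try 1 µg TEV per 50 µg protein for an hour at 30°C, at pH 8 with 1 mM DTT. Add time or enzyme until the receptor has no Strep signal and forms a single band near the Col-0 position.

Denature and run the four sample types side by side with your kinase domain antibody. Measure each band with its smear and normalize to total protein. Calculate the edited mean over the Col-0 mean for each treatment, with confidence intervals across batches.

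List the ratio from the digested samples, once you have checked that TEV leaves Col-0 unchanged and that an independent measurement, such as root immunostaining, agrees.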